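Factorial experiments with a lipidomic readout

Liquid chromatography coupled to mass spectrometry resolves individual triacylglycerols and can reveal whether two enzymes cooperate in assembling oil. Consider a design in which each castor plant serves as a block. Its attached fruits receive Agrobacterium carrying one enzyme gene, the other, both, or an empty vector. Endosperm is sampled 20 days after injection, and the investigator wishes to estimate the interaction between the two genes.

Lipid profiles come only from seeds that survive injection, and survival depends on age. Early treatment promises a larger effect, yet seeds injected 20–30 days after pollination nearly all abort before sampling. Inject at about 40 days, when oil synthesis peaks; much later, little remains to alter. Despite a dilute suspension and a second, pressure-relieving hole, expect 50–60% losses. For each treatment, therefore, inject at least 2.5 times the fruits required, and divide that number by the expected expressing fraction. Because this timing is provisional, check it locally by following injected fruits for all 20 days.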